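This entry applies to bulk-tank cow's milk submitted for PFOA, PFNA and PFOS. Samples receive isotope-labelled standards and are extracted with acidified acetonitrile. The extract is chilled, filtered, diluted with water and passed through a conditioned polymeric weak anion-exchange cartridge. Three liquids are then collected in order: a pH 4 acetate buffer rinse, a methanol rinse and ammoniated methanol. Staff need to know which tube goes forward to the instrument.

Submit the ammoniated methanol, as usual. An organic rinse becomes a concern with amine-coated magnetite (Fe3O4-PSA), from which solvent alone can strip long-chain PFAS. Here the sorbent is a weak anion-exchange cartridge, whose charged sites hold these acids through methanol.

1. Set aside the buffer rinse. It removes salts and polar material while keeping the sorbent's amines protonated.
2. Set aside the methanol rinse. It carries neutral interferences, while the three target anions remain on the cartridge.
3. Take the whole basic eluate forward. Ammonia removes the charge from the amines, so this is the step that releases the analytes.
4. Concentrate it under nitrogen and make it up to the method's final volume. A smaller volume improves detection of trace residues.
5. Transfer it to a polypropylene vial without a PTFE liner, because fluoropolymer parts can add background.
6. Run the normal blank and spiked milk with the batch. A clean blank, corrected recoveries of 70–120% and replicate relative standard deviations below 20% support reporting. The rinses need no extra analysis.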